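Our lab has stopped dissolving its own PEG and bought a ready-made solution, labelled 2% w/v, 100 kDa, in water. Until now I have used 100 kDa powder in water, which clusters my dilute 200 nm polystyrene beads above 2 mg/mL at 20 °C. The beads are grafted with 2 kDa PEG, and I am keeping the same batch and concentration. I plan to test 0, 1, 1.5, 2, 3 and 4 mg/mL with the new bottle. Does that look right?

Go ahead with the series you have planned, and expect onset near 2 mg/mL again. A much higher range is needed when long PEG is replaced with chains of about 2–8 kDa, which can take 40–50 times the mass concentration on grafted beads like yours. Your new bottle contains 100 kDa PEG, just as the powder did, so that adjustment does not apply.

A 2% w/v solution is 20 mg/mL. For 1 mL samples, use 0, 50, 75, 100, 150 and 200 µL of it, add your normal amount of beads, and make up the volume with your usual medium. Pipette slowly and mix thoroughly.

Keep the samples at 20 °C and look for strings and branched clusters by microscopy, or follow them by light scattering. Allow between a day and two weeks for them to equilibrate, and do not count a lack of sediment as a negative. Lots can differ a little in chain-length distribution, which your range should cover. Finish by diluting a clustered sample below onset to confirm that it redisperses.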